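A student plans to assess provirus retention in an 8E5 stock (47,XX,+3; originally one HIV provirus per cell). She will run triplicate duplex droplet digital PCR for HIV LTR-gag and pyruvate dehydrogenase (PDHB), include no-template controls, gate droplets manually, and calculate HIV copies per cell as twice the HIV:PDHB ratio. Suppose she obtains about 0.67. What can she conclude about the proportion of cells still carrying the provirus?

The calculation starts with what each cell contributes. A cell retaining the provirus supplies one LTR-gag target, and doubling the ratio assumes that it also supplies two copies of PDHB. However, PDHB lies on chromosome 3, and the karyotype 47,XX,+3 means that this chromosome is present three times. A population with complete retention therefore starts with an HIV:PDHB ratio of one to three.

During extraction, both targets travel as chromosomal DNA and should be recovered about equally. Shearing rarely splits such short amplicons, and Poisson correction accounts for targets sharing a droplet. Manual gating could leave some weak HIV droplets uncounted, but losing a third would require conspicuously poor cluster separation. The ratio should thus reach the final calculation largely intact, where multiplying one third by two gives 0.67. The trisomy alone accounts for the whole apparent deficit, and neither triplicates nor no-template controls would expose it.

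Real proviral loss does occur in cultured 8E5, but here it would push the result below 0.67, unless the stock had also lost its extra chromosome or some cells had gained proviral copies.

She therefore cannot conclude that only 67% of cells retain the provirus. With the stated karyotype, the correct multiplier is three, giving about 1.0 HIV copy per cell, consistent with essentially all cells still carrying the LTR-gag region. Since this is a population average, she should confirm the denominator against a reference on a disomic chromosome, such as RPP30 on chromosome 10, expecting a PDHB:RPP30 ratio near 1.5.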